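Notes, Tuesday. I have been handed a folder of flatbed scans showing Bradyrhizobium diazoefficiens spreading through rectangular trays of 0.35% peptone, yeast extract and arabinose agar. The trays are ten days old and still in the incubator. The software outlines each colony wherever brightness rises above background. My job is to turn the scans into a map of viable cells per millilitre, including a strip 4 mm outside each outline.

These images record scattered light, and thin, hazy agar can hide many cells. Swimmers may also travel ahead of the outline. If I assumed a broth-like threshold and a steep exponential decline, I would assign that strip about 10⁵ CFU/ml, whereas I should expect roughly 10⁷, and 10⁸ between colonies. Those guides come from one strain, so I need my own counts. I will sample agar at measured distances, working inward, disperse it and plate dilutions of 10⁻² to 10⁻⁶. My blank will be an uninoculated tray.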